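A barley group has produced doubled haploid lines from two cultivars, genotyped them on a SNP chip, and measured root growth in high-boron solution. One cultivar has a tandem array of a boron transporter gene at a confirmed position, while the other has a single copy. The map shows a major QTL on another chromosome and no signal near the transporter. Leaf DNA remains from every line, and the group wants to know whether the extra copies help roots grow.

Does the missing signal show that the copies do nothing? It does not. Chip markers report ancestry, and an array can change size within one cross while they stay unchanged, concealing a dosage effect.

What should the group measure? They should count copies in every phenotyped line by quantitative PCR against a single-copy gene, then check whether counts follow the flanking haplotypes.

How should they test the effect? They should regress root growth on copies within each major-QTL genotype and report both slopes with confidence intervals, since only one background may respond.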